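Grains of peptide, formed in excess lanthanide salt, scatter X-rays in a way that reveals their metal content. Call all that metal bound, and you can get far too many ions per peptide, probably because the grains also accumulate salt. Subtracting a matched salt solution won't help. Any total can hide a contributor that the blank lacks.

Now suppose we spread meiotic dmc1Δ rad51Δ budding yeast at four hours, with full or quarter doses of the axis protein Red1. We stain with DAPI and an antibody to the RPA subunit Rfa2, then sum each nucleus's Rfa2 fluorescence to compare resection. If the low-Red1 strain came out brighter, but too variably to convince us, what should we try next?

Before collecting more nuclei, notice that we have named a total after one of its sources. Whatever else contributes gets credited to that source, however large the sample. RPA on resected DNA is our bound metal. Our salt is something you have to be told about: large RPA clumps in DAPI-poor regions. They become commoner as Red1 falls, so they should exaggerate that strain's resection, by an unknown amount. Low-Red1 cells really do resect further, which makes the error easy to accept.

Whole-nucleus Rfa2 is therefore an unsafe measure of resection. The clumps appear even in rad50S cells, which make breaks but cannot resect them. So next, stain rad50S versions of both strains. Use them to set cutoffs for large area and low DAPI, and apply these blind. Score clumps in at least 100 nuclei per strain, and measure chromosomal foci and tracks separately. Corrected rad50S signal should approach baseline. Since this masking is unvalidated, take tract length from a hotspot Southern blot.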